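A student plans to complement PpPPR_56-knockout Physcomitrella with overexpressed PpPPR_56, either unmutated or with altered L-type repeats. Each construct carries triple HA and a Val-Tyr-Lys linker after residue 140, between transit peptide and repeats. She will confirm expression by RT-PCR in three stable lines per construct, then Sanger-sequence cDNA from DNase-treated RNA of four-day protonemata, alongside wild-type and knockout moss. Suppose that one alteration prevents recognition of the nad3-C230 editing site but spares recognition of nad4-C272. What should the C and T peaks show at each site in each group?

Let's follow the signal. PpPPR_56 is needed for C-to-U editing at both mitochondrial sites, so on the sense strand we read edited RNA as T and unedited RNA as C.

Could the triple HA and linker do more than label the protein? To spoil the comparison, they would have to block import or RNA binding. They sit downstream of the targeting signal and ahead of the repeats, leaving the catalytic C-terminal DYW domain free, so that seems unlikely. Rescue by the identically tagged, unmutated construct tests it directly.

Could the RNA preparation create a false C peak? Surviving mitochondrial DNA would read as unedited, but it would have to dominate the template to mimic lost editing. After DNase that is unlikely, and a reaction without reverse transcriptase would expose it.

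We might also worry that RT-PCR shows transcript rather than working protein. Here nad4 gives us an internal control, because its editing means that the altered protein was made, imported and active.

So we expect wild-type moss to show predominantly T at both sites, possibly with some residual C, especially at nad3. The knockout should show only C at both. Unmutated complemented lines should regain predominantly T at both. The altered lines should show C at nad3-C230, with T at background, and predominantly T at nad4-C272. With a reverse sequencing primer, we read G for C and A for T.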